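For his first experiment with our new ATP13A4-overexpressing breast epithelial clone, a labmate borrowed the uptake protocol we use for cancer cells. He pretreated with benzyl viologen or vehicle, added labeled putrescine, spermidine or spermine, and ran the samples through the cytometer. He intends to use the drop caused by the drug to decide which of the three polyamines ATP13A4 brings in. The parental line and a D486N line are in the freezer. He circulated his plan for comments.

The borrowed blocker is the weak point. Benzyl viologen can suppress native uptake in breast cancer cells while doing nothing detectable in breast epithelial cells that overexpress ATP13A4. He could conclude that none of the three polyamines is transported when uptake of each is raised about tenfold or more. The drug may act on an upstream step that differs between cell types, but that explanation is unproven.

He should use methylglyoxal bis(guanylhydrazone), or MGBG, a spermidine analog that competes for uptake and lowers the signal from all three probes.

1. Thaw the parental and catalytically dead D486N lines. Plate them beside the wild-type clone, with vehicle and drug wells for every probe and unstained wells for background.

2. Prepare medium with heat-inactivated serum to curb polyamine oxidation. Omit aminoguanidine, whose inhibition of nitric oxide synthase could interfere with endosomal uptake.

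3. Apply 10 µM MGBG or vehicle for 30 minutes.

4. Add 1 µM BODIPY-polyamine for two hours, wash, and measure mean fluorescence by flow cytometry.

5. Confirm viability and avoid longer exposures, because overexpressers are sensitized to MGBG. Excess unlabeled spermidine or spermine is a risky replacement, since about 1 µM can halve their viability within a day.

6. Subtract background. For each probe, calculate the ATP13A4-dependent signal as wild-type vehicle minus mutant vehicle. Then calculate the fraction blocked as 1 − (wild-type treated − mutant treated)/(wild-type vehicle − mutant vehicle).

He should expect the wild-type signal to fall while the other two lines hardly move. If he needs a stronger block, he can titrate within tolerated doses. Whenever a drug does nothing despite a wide gap between wild type and mutant, he should trust the genetic comparison.

MGBG cannot establish specificity by itself, and it also inhibits S-adenosylmethionine decarboxylase. The overexpression evidence covers one cell background and no purified protein, so he should try both drugs side by side in this clone.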